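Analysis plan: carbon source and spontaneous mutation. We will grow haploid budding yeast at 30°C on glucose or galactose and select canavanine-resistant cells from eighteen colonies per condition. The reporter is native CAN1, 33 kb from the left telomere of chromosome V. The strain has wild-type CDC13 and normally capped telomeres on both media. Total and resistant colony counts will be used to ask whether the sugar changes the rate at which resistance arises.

The analysis will be a standard fluctuation comparison at the native locus. Distance from the chromosome end becomes a concern when a capping defect, such as cdc13-707fs, exposes long single-stranded DNA and raises mutation well into the arm despite normal growth. Our cells keep their telomeres capped under both conditions, so CAN1 is suitable where it is.

Each colony will be suspended separately, and dilutions will be spread on YPD and on arginine drop-out medium containing 60 mg/L canavanine. After correction for dilution and plated volume, the YPD count gives N, the number of cells in the colony. The number of resistant cells divided by N gives the frequency f. We will obtain the rate μ by solving μ = f/ln(Nμ) numerically, which allows for colonies reaching different sizes on the two sugars.

Each condition will be summarized by its median rate and 95% confidence interval, since occasional early mutations distort a mean. We will report the ratio of the galactose median to the glucose median as the effect of carbon source.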